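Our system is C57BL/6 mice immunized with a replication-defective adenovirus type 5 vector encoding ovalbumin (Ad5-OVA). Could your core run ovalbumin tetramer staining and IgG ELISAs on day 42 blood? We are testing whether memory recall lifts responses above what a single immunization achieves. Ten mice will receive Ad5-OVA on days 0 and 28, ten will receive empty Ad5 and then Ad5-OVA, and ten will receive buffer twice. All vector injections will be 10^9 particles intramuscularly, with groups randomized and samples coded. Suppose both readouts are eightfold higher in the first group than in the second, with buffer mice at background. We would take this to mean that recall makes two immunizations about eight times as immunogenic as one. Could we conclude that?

Tetramer staining and IgG ELISAs suit this question, and day 42 falls fourteen days after the last ovalbumin exposure in both immunized groups. Randomization and coding guard against bias, and the buffer mice establish background. Your interpretation also requires the second group to represent an ordinary single immunization, which holds only if the empty vector leaves the later response unaffected.

Empty Ad5 lacks ovalbumin, but it carries the same capsid. An intramuscular dose of 10^9 particles is expected to induce neutralizing antibodies and Ad5-specific T cells by day 28. These can block transduction and clear transduced cells, and because Ad5-OVA must enter cells to make ovalbumin, the second group would probably receive a smaller effective antigen dose than naive mice. Responses usually fall as a result, although findings vary and some studies report higher antibody levels instead.

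The first group also faces anti-vector immunity on day 28, but that does not cancel the problem. Those mice were primed without hindrance, whereas the second group's only ovalbumin exposure is the hindered one. If a normal single dose gave 100 units, the boost added nothing, and prior empty vector cut the response to 12.5, you would see your eightfold difference with no recall at all.

Giving buffer and then Ad5-OVA would measure that suppression. However, your first group has also had six weeks to respond to its initial dose, and adenoviral responses can persist or keep rising over that time. Showing that the boost adds anything therefore requires mice given only the day 0 dose.

So you could not conclude that recall makes two immunizations eight times as immunogenic as one. Before sending us day 42 blood, add two concurrent groups: Ad5-OVA followed by buffer, to measure what the boost adds, and buffer followed by Ad5-OVA, to provide an unhindered primary response at fourteen days.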